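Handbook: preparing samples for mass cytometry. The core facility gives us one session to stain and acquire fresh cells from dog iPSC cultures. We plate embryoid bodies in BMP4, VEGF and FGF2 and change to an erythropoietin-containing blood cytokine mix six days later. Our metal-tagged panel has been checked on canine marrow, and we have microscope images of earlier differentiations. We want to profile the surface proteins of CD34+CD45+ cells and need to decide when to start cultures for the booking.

1. Plate three batches eight, seven and six days before the session, aggregating each one day before plating. Double-positive cells are most evident on days 6–7 and can disappear by day 9, so closely spaced ages give the best chance of catching them.
2. Treat day 7 as the main sample. Progenitors are already forming at the cytokine change, and allowing the new medium several days to work can lose them on any instrument.
3. Record when round cells first appear, and expect the best sample about a day later. Older wells look richer because erythroid cells accumulate.
4. Save floating cells at the day 6 change, and combine floating and gently dissociated attached cells at harvest. This untested precaution covers progenitors that have not yet detached.
5. Gate live, single cells bearing both markers. CD34 alone admits endothelial-like cells, and CD45 alone admits more differentiated blood cells.
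6. Compare viable count multiplied by double-positive fraction across the three ages. The timing of these primitive-like cells comes from apparently one line, so yours may differ.
7. Scale up with extra wells, since extra days sacrifice the population.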